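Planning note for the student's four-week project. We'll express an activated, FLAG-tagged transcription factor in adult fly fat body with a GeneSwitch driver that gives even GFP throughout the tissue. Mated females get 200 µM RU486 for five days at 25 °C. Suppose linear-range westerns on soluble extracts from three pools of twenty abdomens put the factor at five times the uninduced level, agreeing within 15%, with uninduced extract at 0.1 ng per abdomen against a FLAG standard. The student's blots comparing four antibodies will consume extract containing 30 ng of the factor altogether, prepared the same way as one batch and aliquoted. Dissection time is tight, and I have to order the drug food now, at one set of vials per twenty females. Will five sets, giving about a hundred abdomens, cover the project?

Five times 0.1 ng gives us 0.5 ng per induced abdomen, so a hundred abdomens should yield 50 ng, and we need sixty to reach 30 ng. Let's see whether anything could eat up that margin.

A fold change would be shaky if its baseline were just background. Here, though, the uninduced level was measured against a FLAG standard and the blots were in their linear range. Some expression without drug is ordinary for GeneSwitch, so we can trust the multiplication.

Next we should consider the induction. More drug or more days can make more protein, but can also reduce feeding or let an activated factor damage the fat body, lowering the yield. Even GFP expression wouldn't tell us which effect wins. Our westerns, however, measured the factor itself after five days at 200 µM, so any such cost is already included, and we aren't changing the regimen. The same goes for factor lost in the chromatin pellet, because we measured soluble extract and will prepare it the same way.

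Scaling up changes little. We keep twenty females per set, matching the pilot pools, so there is no reason to expect extra crowding, and aliquoting avoids repeated thawing. The four antibodies may differ in sensitivity, but their combined demand is already fixed at 30 ng.

That leaves ordinary variation and lost flies. If our yield runs 15% low and we also assume, pessimistically, that we lose a fifth of the females, eighty abdomens at 0.425 ng still give us 34 ng. More sets would only add dissections that we are unlikely to need.

I'm confident that five sets will cover the project, so let's order five.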